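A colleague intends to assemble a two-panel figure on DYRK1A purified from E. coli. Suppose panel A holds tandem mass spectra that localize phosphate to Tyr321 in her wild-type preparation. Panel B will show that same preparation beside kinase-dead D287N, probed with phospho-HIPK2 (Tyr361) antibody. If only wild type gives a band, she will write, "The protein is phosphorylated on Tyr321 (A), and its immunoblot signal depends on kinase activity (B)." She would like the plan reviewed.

The plan is sound, and each half of her sentence has the evidence it needs.

Trouble arises with this antibody when its band is the basis for naming a residue. On blots of truncated rat DYRK1A expressed in bacteria, it still detects Y321F, although phenylalanine cannot be phosphorylated. A kinase-dead lane does not uncover this, because it loses autophosphorylation throughout the protein. Someone with only those two lanes should say "tyrosine autophosphorylation" and blot the site mutant alongside before going further.

Here, however, the residue comes from panel A. The fragment spectra place phosphate on Tyr321 without involving the antibody, and they describe the very preparation going onto the gel. Panel B has only to illustrate dependence on kinase activity, which is exactly what wild type against D287N shows. A Y321F lane would test the specificity of the antibody, and neither of her claims rests on that.

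She can proceed in the ordinary way.

1. Take the wild-type sample from the mapped preparation, so that both panels describe the same material.
2. Run it next to an equal amount of D287N from the same expression system.
3. Confirm comparable loading, so that an empty lane cannot be put down to missing protein.
4. Probe and image both lanes together on one membrane.
5. Read a band in wild type and none in D287N as signal that requires the activity of the kinase.
6. Keep the panel references where she has put them, with the spectra cited for the position and the blot for dependence on activity.

If the lanes come out as she expects, she should submit the figure and state that Tyr321 is phosphorylated, just as drafted.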